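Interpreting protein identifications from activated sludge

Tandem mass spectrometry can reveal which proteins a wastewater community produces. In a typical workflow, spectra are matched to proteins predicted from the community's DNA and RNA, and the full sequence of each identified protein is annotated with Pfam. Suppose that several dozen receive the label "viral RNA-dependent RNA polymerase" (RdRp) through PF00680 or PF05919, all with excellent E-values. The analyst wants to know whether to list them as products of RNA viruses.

Neither the spectra nor the labels establish viral origin. Both profiles have been trained on alignments containing relatives of reverse transcriptase (RT), so bacterial group II intron proteins can match strongly and survive stricter cutoffs. Infer a tree from each source alignment, and identify its RdRp and RT groups from members of known function. If both are present, build a profile from each. Score every identified protein against the pair, retaining only those with a clearly higher RdRp bit score. A clean alignment needs no splitting, although candidates should still be compared with RTs.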